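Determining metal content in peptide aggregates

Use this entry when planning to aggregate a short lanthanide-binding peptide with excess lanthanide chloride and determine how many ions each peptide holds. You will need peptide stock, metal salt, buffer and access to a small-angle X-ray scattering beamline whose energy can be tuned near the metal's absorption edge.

The usual first attempt is to subtract a salt blank and fit a homogeneous peptide–metal sphere. In excess terbium chloride, this makes the count approximately ten times too large. Follow the procedure below, in which step 3 matters most.

1. Prepare the aggregates. Working conditions are 800 μM peptide at pH 6 with 3.2–8 mM total lanthanide, supplied as terbium, lutetium or an equimolar mixture.

2. Measure the sample and a blank of similar salt concentration at several energies near the edge. Subtraction removes the bulk solution's scattering, but any metal enrichment inside the particles remains.

3. Build the sphere from a peptide–lanthanide complex, a peptide-free lanthanide chloride phase and water. The resonant signal includes concentrated metal whether or not it is bound, so a model with just one metal-bearing component forces all of it onto the peptide.

4. Fit the nonresonant, cross and resonant terms together, so that one composition accounts for all three. Adjust the ions per peptide in the complex, the densities and volume fractions of both solute phases, the particle concentration and the size distribution.

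5. Read the stoichiometry from the peptide phase only, since adding the salt phase's metal would defeat the separation. Call it a model-based estimate, because the fitted contributions can trade off. A value near two is reasonable and includes ions held outside the single pocket.

6. Check any different system, as this procedure is established for one peptide. For other peptides, metals, anions or aggregate shapes, or without excess metal, split a preparation. Compare its homogeneous-fit ratio with that of a briefly washed pellet, measuring metal by ICP-OES and peptide by ultraviolet absorbance. A much higher fitted ratio suggests overcounting of firmly bound metal, so try steps 3–5 and compare again. Where the original ratios match, use the simpler fit.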